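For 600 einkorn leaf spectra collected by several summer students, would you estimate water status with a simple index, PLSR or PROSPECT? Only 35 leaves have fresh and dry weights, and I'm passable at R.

I'd use a simple index, checked against your 35 weighed leaves. A ratio cancels much of the brightness variation between operators, and 35 samples can support a straight-line calibration. They're too few for a PLSR I'd trust across several students, as it could easily learn their habits along with the water signal.

My first choice would be the normalised difference (R860 − R1240)/(R860 + R1240), with R1600/R820 as a more strongly responding alternative. Average about 10 nm around each wavelength, and resist searching all band pairs, which would overfit. Fit with lm(), report the leave-one-out error, and check that the weighed leaves span the index range of the other spectra.

These indices mainly track water per unit area, which is fresh minus dry weight divided by leaf area. Without areas, you can calibrate against water as a fraction of fresh weight, but expect a weaker fit. Relative water content would need turgid weights too.

Before fitting, plot the spectra by student and date, correct any steps at the detector joins, and remove obvious failures. Einkorn leaves are narrow and may not have filled the clip's aperture. Low reflectance throughout suggests a black background was showing, which ratios partly correct, whereas a white background distorts the spectrum more seriously. Include student or session in your final analysis, bearing in mind that you can't separate it from treatment if each person measured different treatments.

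Ask too which leaf face the students scanned. In durum, the lower face tends to reflect more near 820 nm and less near 1600 nm, so it looks wetter on that ratio. Einkorn may differ, but if faces were mixed or unknown, skip R1600/R820 and cross-check your index against PROSPECT's water thickness, which seems less sensitive to face. Scanning both sides of a dozen fresh leaves would show whether either estimate shifts.

PROSPECT is the better choice if you need water per area in physical units but lack leaf areas, provided the leaves filled the aperture against a black backing. The R package prospect does the inversion, and I'd fit roughly 900 to 2400 nm. Clip readings aren't the hemispherical reflectance it assumes, so expect some bias. You can check it by comparing its ratio of water to dry matter with that from your weights. PLSR becomes worth revisiting with 100 or more weighed leaves spread across operators and conditions.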